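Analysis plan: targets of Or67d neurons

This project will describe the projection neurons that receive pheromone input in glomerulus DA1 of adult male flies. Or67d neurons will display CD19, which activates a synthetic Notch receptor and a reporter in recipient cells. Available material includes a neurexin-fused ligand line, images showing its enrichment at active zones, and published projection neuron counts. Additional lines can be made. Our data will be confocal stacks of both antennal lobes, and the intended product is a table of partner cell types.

The primary analysis will establish which ligand leaves known non-partners unlabeled. Localization images will not qualify a construct. Presynaptically enriched neurexin fusions can label projection neurons of unrelated glomeruli, probably through residual ligand at nonsynaptic contacts, whereas syndecan can trace selectively despite appearing on axon shafts.

1. **Constructs.** Our leading candidates will carry the CD19 extracellular domain after the transmembrane segment of neuronal synaptobrevin or at the amino terminus of syndecan. The neurexin line will serve as a comparator. The tagged receptor will carry neuroligin's intracellular domain for postsynaptic targeting.

2. **Expression.** Ligand will be confined to Or67d neurons. Receptor will be confined to projection neurons spanning many glomeruli, so that local interneurons do not hide the dendrites. The reporter will be membrane-bound.

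3. **Specificity.** In each lobe we will count labeled uniglomerular neurons with dendrites outside DA1. A ligand will be rejected if this count exceeds that of matched driverless controls, however good its staining. This rule takes priority over all later measures. Multiglomerular neurons will be tallied separately because they may receive real DA1 input.

4. **Sensitivity.** Labeled DA1 neurons will be compared with published counts. We will stain for the receptor before interpreting any shortfall, since even a specific ligand can miss an entire population.

5. **Dose.** We will examine one and two ligand copies, repeating step 3 at each dose. A partner invisible with one synaptobrevin copy may appear in most lobes with two.

6. **Reporting.** For each accepted ligand and dose, we will give the fraction of hemispheres showing each partner. We will also note ligand in cell bodies and labeling of donors, both of which can occur with syndecan.

Support for these fusions comes from a few glomeruli and particular overexpressed constructs, and findings elsewhere are mixed. Anyone reusing this plan should repeat step 3 with their own lines. New partners will be called candidates pending electron microscopy or paired recordings.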